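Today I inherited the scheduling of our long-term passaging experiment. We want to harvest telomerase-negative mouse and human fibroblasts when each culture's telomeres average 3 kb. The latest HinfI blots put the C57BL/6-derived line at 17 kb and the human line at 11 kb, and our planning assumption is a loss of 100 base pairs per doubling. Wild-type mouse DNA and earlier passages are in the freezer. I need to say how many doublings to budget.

The tempting calculation is (17 − 3)/0.1, or 140 mouse doublings. But that treats the whole fragment as repeats. Mouse subtelomeres have few restriction sites, leaving roughly 10 kb of other DNA attached. With about 7 kb of repeats, I would reach the target in about 40 doublings. A footnote won't rescue a schedule that far off.

Each kilobase of error moves the harvest by ten doublings, so 40 is provisional until I measure the offset.

First, I'll digest wild-type, early-passage and current DNA with HinfI, quantify the digests by fluorometry, and put equal masses on one pulsed-field gel. The shorter samples also go on a constant-field 0.7% gel, because missing fragments under about 5 kb would inflate my starting length further.

Next, I'll denature, hybridize with the telomere probe and subtract background. Intensities ODᵢ at lengths Lᵢ give me total signal I = ΣODᵢ and mean length M = ΣODᵢ/Σ(ODᵢ/Lᵢ) for every lane.

Then I'll fit M = S + kI separately for each gel. Zero signal corresponds to zero repeats, making S the average subtelomeric length. Curvature or disagreement between gels would send me looking for loading errors or interstitial repeats.

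My budget becomes (M − S − 3)/0.1 doublings. I'll give it as a range reflecting the uncertainty, alongside the raw and corrected lengths. The human culture needs its own offset, probably a few kilobases, so the mouse culture might even be ready first. I'll check their relative lengths by quantitative FISH on a shared slide, identifying species by centromere position.

Near harvest, M will be too close to S for a confident subtraction. I'll confirm the endpoint by nanopore sequencing of undigested DNA with an adapter ligated at the overhang. Working from the longest read downward, I'll stop when read length drops below the running median tract length, then record that median and the fraction under 3 kb, remembering that my schedule used means.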